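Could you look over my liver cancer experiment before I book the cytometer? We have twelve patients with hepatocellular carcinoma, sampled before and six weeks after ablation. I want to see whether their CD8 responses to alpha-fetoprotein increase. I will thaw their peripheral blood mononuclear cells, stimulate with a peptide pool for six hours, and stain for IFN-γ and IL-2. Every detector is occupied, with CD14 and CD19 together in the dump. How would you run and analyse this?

CD8 T cells can display CD14 after contact with myeloid cells, which makes a CD14 dump costly in liver and liver tumour digests. There it can remove strong cytokine producers. Your vials contain peripheral blood cells, among which such T cells are rare, so your panel can stay as it is.

1. Thaw both visits from each patient together, rest the cells consistently, and record viability.
2. Set up peptide, vehicle-only and positive-control wells, adding a secretion inhibitor on the same schedule to each.
3. Apply the viability dye, block Fc receptors and stain surface markers. Then fix, permeabilise and stain the cytokines.
4. Select lymphocytes, singlets and live, dump-negative events, followed by CD3-positive, CD8-positive cells. Collect plenty, since responses to this antigen may be small.
5. Subtract the vehicle background and compare visits with a paired analysis.

Revisit the panel if you later add biopsies. Reports of how many liver T cells carry CD14 are mixed, so you would need to check your own tissue with CD14 on a separate detector.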